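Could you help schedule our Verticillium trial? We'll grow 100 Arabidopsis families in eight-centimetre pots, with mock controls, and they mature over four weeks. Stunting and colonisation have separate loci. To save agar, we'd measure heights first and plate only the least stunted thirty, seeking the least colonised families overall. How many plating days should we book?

Before counting days, notice that your first filter ranks families that develop at unequal rates. A score influenced by a side trait selects for that trait too. Microscopists meet this when a protein seems better colocalised, probably just because it is plentiful enough to image cleanly.

In Arabidopsis, slow families tend to suffer more stunting but less colonisation. Your thirty would probably be early and slightly more colonised, with some of the best candidates discarded.

Different loci don't prevent a correlation through development time. Book plating across all four weeks, sampling every family at first fruit maturity. Time the mocks, and multiply maturity's correlations with relative height and colonisation. Expect something near +0.3, but verify it in your cross before using height as a filter.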